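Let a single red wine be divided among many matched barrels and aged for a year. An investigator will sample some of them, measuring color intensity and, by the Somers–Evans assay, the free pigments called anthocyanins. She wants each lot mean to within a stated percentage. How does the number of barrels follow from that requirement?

Each measure has its own spread between barrels, expressed as a CV, the standard deviation as a percentage of the mean. For low-anthocyanin Touriga Franca kept a year in new French oak, it is 30–50% for Somers–Evans anthocyanins and about a tenth of that for color intensity.

Averaging n independent barrels gives a relative standard error of CV/√n. The 95% margin is then d = t × CV/√n, where t is Student's value for n − 1 degrees of freedom. Rearranging gives n = (t × CV/d)². For ±15%, a CV of 10% requires five barrels, whereas 40% requires about thirty. Reassaying a sample adds nothing to n.

Another wine need not share those CVs, so measure them. Take two draws from each of six nearly finished barrels, assaying them in triplicate on different days. Include liquid chromatography, which can give 3–10% in other aged reds. If paired draws differ as much as barrels, correct the handling and repeat. Otherwise, take the steadier assay forward and calculate n from the most variable essential measure.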